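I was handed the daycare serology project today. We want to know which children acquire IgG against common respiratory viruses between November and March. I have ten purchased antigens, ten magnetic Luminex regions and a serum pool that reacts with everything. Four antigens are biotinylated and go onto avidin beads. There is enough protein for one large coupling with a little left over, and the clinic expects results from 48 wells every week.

My instinct is to leave the beads in the fridge, but they will be carrying protein for five months. The avidin four worry me most. An upward creep could resemble infection, and a downward creep could hide it. Both can happen together, so rescaling plates won't rescue me.

I'll freeze weekly portions at −80°C the moment blocking ends. At 500 beads per well and a quarter extra, that means 30,000 per region per tube, plus backup tubes, in a lightproof box. Ordinary buffer will do: PBS at pH 7.4, 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide.

Will these particular proteins mind? I'll hold one set at 4°C and compare it with a thawed set after 24 hours, titrating the pool in triplicate. I want superimposed curves and CVs below roughly 10%. Anything failing gets coupled in small batches, even if I must reorder.

Each week's tubes get thawed once, resuspended and mixed. Six months frozen is only a rule of thumb, so I'll track every antigen using freshly thawed pool at a linear-range dilution.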